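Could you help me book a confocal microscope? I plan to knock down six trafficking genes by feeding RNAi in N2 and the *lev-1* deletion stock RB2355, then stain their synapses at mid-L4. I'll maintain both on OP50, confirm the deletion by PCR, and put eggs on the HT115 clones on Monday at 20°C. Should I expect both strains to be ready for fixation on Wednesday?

No. RB2355 is severely delayed on HT115 even without RNAi, and your OP50 plates won't warn you. The cause is a background mutation in the copper importer *chca-1*. Worms lacking that gene run short of copper on HT115 and take about four days to reach mid-L4. Simply booking later would match the stages but leave you comparing copper-starved animals with healthy ones.

1. Obtain an independent *lev-1* null. A CRISPR deletion grows normally on HT115.
2. Time egg to mid-L4 for that null, RB2355 and N2, side by side on OP50 and your actual empty-vector HT115 plates.
3. Start from bleached, washed eggs to keep the HT115 pure. Just 1% OP50 lessens the delay.
4. If you need the original allele, outcross it, genotype the resulting lines, and time them on HT115 too.

Do the staining with the independent null, or an outcrossed line that keeps the deletion and grows normally on pure HT115, and book the microscope from that line's timing.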